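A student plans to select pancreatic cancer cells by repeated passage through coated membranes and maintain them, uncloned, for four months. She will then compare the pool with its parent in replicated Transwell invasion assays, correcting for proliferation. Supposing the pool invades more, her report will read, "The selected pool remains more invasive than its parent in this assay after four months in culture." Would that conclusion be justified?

First match the claim to what is measured.

Question 1: What is her claim about?
Answer: It concerns the whole pool in culture, which is exactly what she will assay.

Question 2: When would the pool's composition matter?
Answer: It would matter if she credited tumors to the enriched cells. Leftover parental-like cells can produce nearly all of a selected line's tumors, so she would need to compare shares in the inoculum and each lesion.

Question 3: Does she need that comparison here?
Answer: No. Her statement holds even for a mixed pool, so she should report it as worded.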